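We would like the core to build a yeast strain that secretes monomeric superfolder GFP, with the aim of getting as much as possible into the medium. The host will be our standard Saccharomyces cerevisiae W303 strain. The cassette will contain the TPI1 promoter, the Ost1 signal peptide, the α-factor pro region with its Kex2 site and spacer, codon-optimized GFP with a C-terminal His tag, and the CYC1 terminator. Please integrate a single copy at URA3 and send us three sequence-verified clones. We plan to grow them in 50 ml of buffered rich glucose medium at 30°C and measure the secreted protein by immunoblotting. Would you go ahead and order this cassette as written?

I'll follow the protein from synthesis to the medium and look for where it could be lost.

TPI1 is a strong promoter in glucose, and a single integrated copy is stable and unlikely to overwhelm the ER. Superfolder GFP could fold in the cytosol before translocation, but the Ost1 signal peptide drives cotranslational entry, which deals with that. The pro region promotes ER export, and Kex2 removes it. Incomplete spacer trimming might leave a few extra residues, but shouldn't reduce yield. Superfolder GFP folds well in the ER, and buffered rich medium limits acid damage and proteolysis outside. I see no reason to change the cassette.

That leaves the step from the Golgi to the surface, where I have been assuming that a protein with no intended sorting signal leaves by default. In yeast, that isn't assured. The sorting receptor Vps10 can capture foreign proteins, including GFP, and deliver them to the vacuole. Standard W303 should have functional Vps10, and nothing in this leader prevents capture after cleavage. All three clones could therefore give a clean band in the medium while losing much of their product inside the cell, and that blot would give no hint of it.

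Would more copies compensate? They might raise output, but they would also feed the same diversion. Removing the receptor is more direct and costs one routine deletion. Its drawback is that some vacuolar protease precursors are then secreted too, which could affect the product or its tag, so I wouldn't discard the ordinary host untested.

I would order the cassette as written, but have it integrated into both W303 and an isogenic vps10 deletion. I would then compare three clones of each by anti-GFP immunoblotting of equal volumes of medium at matched culture density, and keep the better producer. I am confident that both will secrete, and moderately confident that the deletion will give more, though I can't say by how much.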